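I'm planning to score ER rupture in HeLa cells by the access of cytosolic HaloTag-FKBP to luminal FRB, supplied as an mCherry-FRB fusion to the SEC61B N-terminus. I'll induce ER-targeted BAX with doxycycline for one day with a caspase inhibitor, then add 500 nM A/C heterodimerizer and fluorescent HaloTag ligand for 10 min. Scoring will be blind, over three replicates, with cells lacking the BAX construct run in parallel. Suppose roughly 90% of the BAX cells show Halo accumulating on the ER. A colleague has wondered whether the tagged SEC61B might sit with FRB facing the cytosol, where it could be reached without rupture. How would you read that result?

The assay reports rupture only if an intact membrane separates FRB from FKBP. SEC61B is a tail-anchored protein, with its N-terminal domain in the cytosol and only its short C-terminal tail in the lumen. An N-terminal mCherry-FRB fusion therefore displays FRB to the cytosol when it inserts normally. No misinsertion is needed.

Adding heterodimerizer will bring HaloTag-FKBP onto intact ER within minutes. Your cells lacking BAX should score about as high as the BAX cells, and the 90% would mostly reflect how many cells express enough of both reporter components.

To put FRB in the lumen, move it to the SEC61B C-terminus and verify its orientation, or use a membrane anchor with a signal sequence and a luminal FRB domain. Then confirm that intact cells show no recruitment with heterodimerizer before inducing BAX.

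Your colleague is right. With this construct, the result shows dimerization on the cytosolic face of the ER and tells you nothing about rupture.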